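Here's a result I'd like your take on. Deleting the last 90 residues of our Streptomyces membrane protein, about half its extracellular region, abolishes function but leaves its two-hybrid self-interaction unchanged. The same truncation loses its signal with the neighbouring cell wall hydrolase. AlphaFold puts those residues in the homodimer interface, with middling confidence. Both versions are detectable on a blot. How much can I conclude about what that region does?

You can conclude that the region is needed for function and for the hydrolase signal, but not that it's dispensable for dimerization. My best bet is that it binds or positions the hydrolase, though you haven't shown direct binding, or that losing it causes the phenotype.

AlphaFold could still be right. The transmembrane segment or remaining extracellular region might hold overexpressed copies together even with part of the interface gone. Likewise, a band on a blot doesn't establish correct folding or localization.

I'd take it further in this order:

1. Compare levels and localization of both versions in Streptomyces, and check the fusions in E. coli, since a blot in one host doesn't cover the other.
2. Retest self-interaction using just the extracellular region, with and without the 90 residues, as cytoplasmic fusions with no anchor or signal peptide. This may expose a defect that anchoring hides. The intact region must give a strong signal, which it may not if it needs disulfides or the transmembrane segment. Blot any negatives.
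3. Put the 90 residues, and separately the whole extracellular region, on an unrelated membrane anchor. Test each against itself and the hydrolase, with the anchor alone as a control. A positive suggests sufficiency, while a negative could just be misfolding.
4. Model the complex with the hydrolase, then mutate conserved surface residues inside and outside the predicted dimer interface. A stable mutant that loses both hydrolase binding and complementation would be much stronger evidence than the deletion.
5. Test direct binding with purified extracellular domains, using SEC-MALS to check dimerization.

If you have a hydrolase deletion, compare its phenotype with the truncation's now. A match would support a shared pathway.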